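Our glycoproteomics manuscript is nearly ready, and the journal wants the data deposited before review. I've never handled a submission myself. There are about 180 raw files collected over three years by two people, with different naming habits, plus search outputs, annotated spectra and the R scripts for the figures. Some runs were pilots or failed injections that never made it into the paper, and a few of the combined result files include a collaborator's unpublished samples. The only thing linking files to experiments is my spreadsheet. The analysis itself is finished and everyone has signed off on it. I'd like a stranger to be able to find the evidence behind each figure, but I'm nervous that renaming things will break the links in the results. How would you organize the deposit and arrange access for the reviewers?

Deposit in PRIDE using its submission tool, and keep the filenames unchanged. Turn your spreadsheet into a manifest linking each figure to its samples, raw files, search outputs, annotated spectra and script. Add a README, SDRF metadata, the FASTA, glycan list and search parameters.

Include every run that fed a reported search, and omit the other pilots and failures. For the combined files, get your collaborator's permission or export only your samples, noting that FDR was calculated on the full set. Check that the scripts still reproduce the figures from a clean copy.

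Allow a week for upload and processing. The dataset stays private, so put the accession in the manuscript and send the editor the reviewer credentials after testing them yourself.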